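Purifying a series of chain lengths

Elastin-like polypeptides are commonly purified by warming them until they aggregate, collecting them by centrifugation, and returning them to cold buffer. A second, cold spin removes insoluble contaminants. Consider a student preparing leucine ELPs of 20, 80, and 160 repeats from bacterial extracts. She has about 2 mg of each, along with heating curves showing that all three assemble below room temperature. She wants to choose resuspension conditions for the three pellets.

Although the smallest chain might seem easiest to dissolve, it needs the most care. The two longer proteins should dissolve with gentle cold mixing. A leucine ELP of about 20 repeats, however, can remain aggregated far below its assembly temperature, particularly above roughly 0.4 mg/mL. This lag is called hysteresis, and it sends product into the waste pellet.

Two precautions matter most. First, the student should minimize warm time by heating briefly, spinning promptly, and moving the pellet directly to ice. Second, she should bath sonicate it on ice before the cold spin. Half an hour is a reasonable first attempt, with her 2 mg suspended in more than 5 mL of ice-cold buffer. She should also keep cycles few and sonicate concentrated stocks after thawing.

The evidence is limited and varies by laboratory, so each new construct needs checking. A gel of the supernatant and pellet from a small cold spin reveals where the product goes. If it still sediments, the batch needs more cold buffer and further sonication.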